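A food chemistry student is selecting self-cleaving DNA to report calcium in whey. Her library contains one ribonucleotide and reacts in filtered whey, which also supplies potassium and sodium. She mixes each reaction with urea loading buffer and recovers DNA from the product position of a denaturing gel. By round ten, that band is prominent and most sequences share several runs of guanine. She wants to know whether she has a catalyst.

**Why is the band insufficient evidence?** Whey salts can fold intact guanine-rich strands even in urea. These can migrate with product and overrun the selection.

**How can she check for cutting?** She should elute the band, heat it without salt and rerun it immediately alongside markers. Intact strands return to full length.

**How should she prepare future samples?** She should chelate with excess EDTA, ethanol-precipitate, wash with 70% ethanol and dissolve in urea–EDTA without added salt. After five minutes at 90 °C, she must load immediately, because folds can return within minutes.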